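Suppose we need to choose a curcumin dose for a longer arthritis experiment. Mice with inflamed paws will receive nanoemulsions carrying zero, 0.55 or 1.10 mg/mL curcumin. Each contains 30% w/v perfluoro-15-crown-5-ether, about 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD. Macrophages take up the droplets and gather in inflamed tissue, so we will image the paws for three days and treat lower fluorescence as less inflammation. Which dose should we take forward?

Notice that the drug shares a formulation with the dye that is supposed to judge it. At our top dose, a DiD emulsion can be dimmer than the blank before it ever enters a mouse. We could mistake that for relief of inflammation and select a useless dose.

The spectra wouldn't warn you. Curcumin absorbs and emits at 420 and 525 nm, far from DiD at 644 and 665 nm. DiR, however, keeps comparable brightness with curcumin in this mixture, which makes it our first choice.

Here is how we qualify it. On a single day, from a single DiR stock, we make at least two batches at every dose, including zero. We use our final oil and dye concentration and vary only the curcumin. After identical storage, we read everything together, undiluted and diluted in water two-, four-, eight- and sixteenfold. At each dilution we divide loaded signal by blank signal, looking for a ratio of one within batch scatter.

Next we test warmth on its own, holding samples at 37 °C beside controls at 4 °C. Both DiD and DiR lose signal over 72 warm hours, which could resemble recovery. In curcumin emulsions with 25 µM DiR, using Miglyol 812 in place of olive oil reduces the loss, though some remains. If we adopt that recipe, we repeat the comparison across doses.

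Is DiR sure to solve our problem? No. Its advantage rests on very little replication, in cell-free emulsions, and isn't established at our middle dose or in a living paw. Our bench check tells us whether the doses start equally bright. Measuring paw thickness gives us an independent view of inflammation.

So we reformulate with DiR, run both checks, and advance a dose only when the calipers support the images.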